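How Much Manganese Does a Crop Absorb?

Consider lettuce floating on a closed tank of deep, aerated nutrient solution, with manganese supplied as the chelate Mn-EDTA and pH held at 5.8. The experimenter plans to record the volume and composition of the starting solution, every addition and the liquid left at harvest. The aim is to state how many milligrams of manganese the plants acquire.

Crediting the plants with everything that leaves the solution gives about twice the manganese they contain. In this system, roughly half the supply is recovered in neither crop nor liquid, despite chelation and pH control, and even when most other nutrients balance. Its fate remains unresolved.

Uptake must therefore be measured in tissue. Dry several whole plants at 80 °C to constant mass. Weigh and analyze young leaves, mature leaves, roots and remaining parts separately, alongside a reference material of known content. Then calculate:

Plant manganese (mg) = sum over all parts of [dry mass (g) × concentration (mg/g)]

Subtract the initial content unless the crop began as small seedlings, and scale to the tank. Young leaves cannot represent the plant, since mature lettuce leaves can be two to six times richer in manganese.

Halving the solution figure is no substitute, because the missing share runs from zero to more than half across growing systems. When tissue cannot be analyzed, report the starting amount plus additions minus the remainder, undiscounted, as an upper limit on uptake.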